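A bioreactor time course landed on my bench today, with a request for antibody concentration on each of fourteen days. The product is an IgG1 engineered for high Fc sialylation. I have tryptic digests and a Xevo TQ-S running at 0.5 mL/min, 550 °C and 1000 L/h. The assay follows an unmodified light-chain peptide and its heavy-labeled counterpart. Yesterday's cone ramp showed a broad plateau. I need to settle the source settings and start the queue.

Does all that sialylation call for a gentler source? It could if I were reporting glycoform percentages from Fc glycopeptides. Hot, fast drying gas can strip their sialic acids and shift signal into smaller glycoforms, and a plateau in the cone ramp would not rule that out. For that job I would vary temperature, gas and capillary voltage together while measuring the loss.

My peptide, though, comes from the light chain and carries no glycan. Whatever happens to the Fc sugars in the source, they contribute nothing to the number I am reporting. I can tune in the normal way.

I will keep the heat and gas, which are reasonable for this flow, put the cone in the middle of the plateau, and optimize collision energy for a quantifier and a qualifier transition. Next I will digest antibody calibrators in blank medium, fit the light-to-heavy area ratio against concentration, and read the samples from that curve. Blanks and low and high controls will cover carryover and accuracy. Late harvests may need dilution to stay in range.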